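Dear colleague,

Marble burying is meant to reveal calming drugs, which make mice bury fewer marbles. Plan around the usual baseline, however, and nursing mothers will defeat you. With their pups present they bury almost nothing, leaving no decrease to detect.

Chemists meet something similar when they predict polymer storage from simple hydrolysis rules. Mild acid protects some amine-rich polymers much less than promised, probably because conditions along the chain differ from the bulk solution. Both expectations were formed on different subjects.

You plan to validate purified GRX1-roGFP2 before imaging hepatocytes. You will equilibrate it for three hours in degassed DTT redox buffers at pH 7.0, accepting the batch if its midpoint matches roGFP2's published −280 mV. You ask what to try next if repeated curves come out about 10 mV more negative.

Your acceptance value also comes from a different subject, the unfused protein. Like the ordinary mouse baseline, it could make a sound experiment look like a failure. You might discard good protein, or keep −280 mV and report hepatocytes 10 mV too oxidizing.

A catalyst cannot move an equilibrium, but tethering one can alter the sensor, possibly by straining its barrel. The evidence is slim, but this fusion titrates near −290 mV. Before purifying again, run free roGFP2 alongside it in the same buffers. If that gives about −278 mV while the fusion stays lower, keep the batch and use its own midpoint for your cells.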